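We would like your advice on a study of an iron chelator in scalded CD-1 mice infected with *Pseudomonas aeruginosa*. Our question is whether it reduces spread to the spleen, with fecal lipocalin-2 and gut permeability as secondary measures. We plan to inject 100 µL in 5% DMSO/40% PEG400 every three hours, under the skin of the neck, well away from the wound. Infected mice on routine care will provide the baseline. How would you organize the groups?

Build the study around chelator versus vehicle, with both groups receiving 100 µL in the neck every three hours. Repeated injections of this vehicle lower spleen counts, gut inflammation and gut permeability in burned mice with this infection. A routine-care baseline would count that as chelator activity, and injecting far from the wound doesn't excuse you from the control. Keep routine care as a third group if you want to see the vehicle's share, and allow for needing more mice.

Before considering another formulation, compare spleen counts in infected mice given vehicle, identically dosed saline or nothing, using enough animals to detect a shift you would care about. The solvents inhibit the bacterium in broth, but in mice the benefit might instead come from fluid.

If differences are clearly minor, or saline helps equally, stay with your vehicle at matched volumes. If vehicle meaningfully outperforms saline, try 10–20% w/v aqueous 2-hydroxypropyl-β-cyclodextrin. It isn't proven inert here, so adopt it only once it dissolves the chelator and passes the same pilot.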